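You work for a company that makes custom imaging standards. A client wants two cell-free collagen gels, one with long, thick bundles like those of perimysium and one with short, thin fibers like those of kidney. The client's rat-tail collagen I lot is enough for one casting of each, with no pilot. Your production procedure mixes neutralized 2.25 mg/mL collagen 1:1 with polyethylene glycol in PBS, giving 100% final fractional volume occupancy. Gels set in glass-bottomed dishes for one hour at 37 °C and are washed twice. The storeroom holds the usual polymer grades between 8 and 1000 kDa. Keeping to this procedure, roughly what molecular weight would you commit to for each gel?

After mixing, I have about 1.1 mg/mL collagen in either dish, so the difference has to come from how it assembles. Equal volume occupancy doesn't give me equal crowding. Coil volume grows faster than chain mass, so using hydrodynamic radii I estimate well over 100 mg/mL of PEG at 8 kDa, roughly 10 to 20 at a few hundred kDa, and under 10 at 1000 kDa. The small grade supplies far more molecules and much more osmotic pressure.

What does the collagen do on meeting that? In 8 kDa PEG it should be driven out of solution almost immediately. The gels stay in PEG for a full hour at 37 °C, though, so the first moments need not fix the final structure. What happens to fibrils after they appear? The same osmotic pressure keeps pushing neighbors together, which could gather them into bundles. With very large coils that pressure is far lower, and higher viscosity could slow their encounters. Against this, rapid nucleation might lock in a fine network early.

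I can't settle that balance on paper. The direction is an empirical matter, visible in a confocal image of each gel, and what tends to happen at 100% occupancy is that fibers get shorter and thinner as PEG gets larger. Around 8 kDa they form perimysium-sized bundles, from tens to a few hundred kDa they are intermediate, and near 1000 kDa they resemble kidney. Support for this is limited, and the cause is unconfirmed.

I'll use 8 kDa for the perimysium-like gel and about 1000 kDa for the kidney-like gel. Without a pilot there is some risk of an imperfect size match, so I'll image both before shipping.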